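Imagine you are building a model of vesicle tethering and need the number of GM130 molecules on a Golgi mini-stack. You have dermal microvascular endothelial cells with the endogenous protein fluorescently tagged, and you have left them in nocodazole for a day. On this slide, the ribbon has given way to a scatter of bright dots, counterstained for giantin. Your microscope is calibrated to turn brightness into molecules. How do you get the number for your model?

Work out from its length how many mini-stacks each dot contains, and divide your molecules by the total number of stacks. It is tempting to divide by dots, but in endothelial cells about half of them may be two stacks that stay together. The average dot then holds one and a half stacks, so, assuming equal content per stack, your model gets 50% too much GM130. A median won't rescue you, since it may sit in either group or in the gap. Pairs also slip through loose size filters and can survive watershed splitting.

Begin by drawing outlines in the giantin channel, so that GM130 doesn't determine its own mask. Leave touching pairs together. Deconvolve, because blur changes apparent size, and take each object's long axis and its integrated GM130 signal minus background. Look closely at bent shapes, as partners often meet at an angle.

Next you need the length of one stack. Ideally you get it by electron microscopy of your own preparation, but 0.6 micrometers is a reasonable start. Divide each object's length by that, round to the nearest whole number, and never go below one. The switch from one to two comes at about 0.9 micrometers. Threes should be rare, so inspect them for crowding or leftover ribbon.

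Now convert signal to molecules. Within each cell, add up the molecules, add up the stack counts for those same objects, and divide the first sum by the second. Quote your own dimer fraction beside it.

Then challenge your answer. Do singles alone give the same value? Are doubles twice as bright? If not, report them separately. Are there short, doubly bright dots that could be pairs pointing at the objective? How far does the answer move with the unit length or threshold? Finally, different labs get different results on pairing, so confirm some of yours at higher resolution.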